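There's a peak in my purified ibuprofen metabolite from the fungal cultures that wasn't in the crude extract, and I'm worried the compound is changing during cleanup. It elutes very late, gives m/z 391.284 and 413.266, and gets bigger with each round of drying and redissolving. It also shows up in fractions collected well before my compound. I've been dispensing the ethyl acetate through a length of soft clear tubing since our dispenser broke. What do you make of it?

That is almost certainly a phthalate plasticiser from the tubing, most likely DEHP. Your ions match its protonated molecule and sodium adduct, and ethyl acetate readily strips it from soft PVC. Each addition of solvent brings more and each drying concentrates it, which also explains its presence in unrelated fractions. Nothing here suggests your metabolite is changing.

To confirm, dry down equal volumes of ethyl acetate, one passed through the tubing and one poured straight from the bottle, then redissolve and run them as usual. Expect a much larger peak in the tubing sample, with a strong fragment at m/z 149.023. If both are high and an injection blank is clean, try a fresh bottle and check your caps and glassware.

Remove the tubing and use a glass cylinder or pipette, with PTFE-lined caps. Discard any solvent that touched the tubing, rinse the glassware with clean ethyl acetate, and flush the column with acetonitrile or isopropanol.

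To rescue your material, load it onto conditioned C18 in about 10% methanol with 0.1% formic acid and elute with 70% methanol, which should leave the DEHP behind. Try a small portion first and keep all the fractions. Do this before NMR or weighing, since DEHP adds both aromatic and alkyl signals and inflates the yield.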